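A Candida culture given fluconazole and cyclosporin A loses viable yeast for a day, but by day three it is multiplying again. The reason is unknown. Anyone who sampled only at the end could miss the killing altogether.

Cells with a lasting, mild defect can likewise show normal stress markers while their stress pathway stays active, possibly because feedback turns the markers down. In each case, a measurement made well into an exposure conceals a real sensitivity.

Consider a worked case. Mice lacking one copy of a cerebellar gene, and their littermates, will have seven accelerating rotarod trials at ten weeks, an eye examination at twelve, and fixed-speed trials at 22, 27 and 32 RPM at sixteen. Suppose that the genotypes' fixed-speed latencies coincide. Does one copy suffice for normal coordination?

The sixteen-week test is the late sample, the rod is the stress, and latency is the marker that may have returned to normal. If mutants gain more from the early trials, the gene's contribution will be underestimated. The resemblance is one of pattern only: mice probably compensate by learning a skill, so changing the task offers an extra remedy.

On the limited evidence available, a few shared sessions on another protocol may obscure a deficit at all speeds. Conclude only that previously trained mice did not differ detectably. Then test naive littermates at sixteen weeks, or add two rapidly reversing trials at that age. A deficit there would point towards compensation, while another null would support the sufficiency of one copy.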